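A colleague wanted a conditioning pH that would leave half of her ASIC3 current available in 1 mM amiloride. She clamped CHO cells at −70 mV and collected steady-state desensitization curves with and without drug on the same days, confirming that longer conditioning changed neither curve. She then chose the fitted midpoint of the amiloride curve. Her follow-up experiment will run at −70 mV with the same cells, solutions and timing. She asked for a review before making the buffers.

Her choice is sound. Trouble arises when amiloride's desensitization shift is carried over to another voltage or used to assign a binding site. The shift nearly disappears at positive potentials, where pore block weakens, even though the drug's other gating effects remain. Those uses require a separate voltage test for each effect.

She measured at −70 mV, will work at −70 mV under matching conditions, and makes no claim about where the drug binds. Her curve already describes the experiment she plans. She should make the buffers at the fitted midpoint and proceed.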